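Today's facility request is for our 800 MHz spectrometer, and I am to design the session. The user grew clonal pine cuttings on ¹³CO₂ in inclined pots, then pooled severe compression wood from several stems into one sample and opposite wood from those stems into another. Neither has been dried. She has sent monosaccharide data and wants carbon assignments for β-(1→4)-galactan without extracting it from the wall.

Most people would start with rapidly recycled direct-polarisation INADEQUATE and count on the high field for resolution. But compression-wood galactan has little mobility to select for, even undried, and a stronger magnet cannot remove a spread of shifts caused by disorder. I would get only pieces of the assignment.

I'll therefore queue cross-polarisation (CP) proton-driven spin diffusion on both pools, with 30 ms mixing and identical acquisition and processing. The useful slices pass through galactose C4, at 78.5 ppm when it is 4-linked and 69.5 ppm when it is terminal. For each I'll form compression minus k times opposite, cancelling much of the shared background. Matching cellulose at 89 ppm gives my first k, and any peak that wanders as k changes gets rejected.

Spin diffusion depends on field and spinning rate, so I must verify that backbone transfer reaches C1 near 105 ppm and C6 near 62 ppm. The approach also has a narrow evidence base. Beforehand, I'll compare 1D CP against 2 s and 20 s direct polarisation, and reconsider if the short delay favours sharp galactan.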